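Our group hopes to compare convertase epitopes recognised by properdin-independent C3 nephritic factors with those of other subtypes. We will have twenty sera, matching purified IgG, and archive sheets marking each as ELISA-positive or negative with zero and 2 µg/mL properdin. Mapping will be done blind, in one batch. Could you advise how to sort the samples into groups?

Those sheets offer a tempting shortcut, but they compress a graded response into a verdict at one low dose. Samples that are substantially suppressed then look identical to those barely affected.

At 2 µg/mL, below the circulating level, properdin often leaves inhibited antibodies positive, although it prevents their stabilizing activity in serum, probably by competition. Pooling the double positives would mix two subtypes and could blur any epitope difference.

Binding that persists with properdin isn't proof of independence, so we would sort by function. We'll mix each serum equally with normal serum and follow convertase decay on rabbit erythrocytes with and without a properdin inhibitor. Only samples stabilizing both ways will enter the independent group, and those active only with the inhibitor will form their own. We'll confirm with your IgG, then support the grouping with binding curves at zero, 0.5–4 µg/mL and higher properdin.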